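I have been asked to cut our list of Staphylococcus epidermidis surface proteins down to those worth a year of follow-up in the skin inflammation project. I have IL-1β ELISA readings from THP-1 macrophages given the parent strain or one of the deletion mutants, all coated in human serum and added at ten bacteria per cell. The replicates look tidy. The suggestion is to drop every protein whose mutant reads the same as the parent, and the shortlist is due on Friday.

I can't drop anything yet. Macrophages might swallow more of a serum-coated mutant, and the surplus could hide weaker stimulation per bacterium. I need each strain's IL-1β and uptake, with and without serum coating, so I'll kill external bacteria with antibiotic, wash, lyse and plate.

Even extra uptake wouldn't settle it, since external bacteria can trigger release and coating can itself dampen it. Before blaming ingestion, I'll titrate inocula to matched intracellular loads, or see whether a verified cytochalasin D block lowers release in parent and mutant. Friday's list will mark these proteins as unresolved.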